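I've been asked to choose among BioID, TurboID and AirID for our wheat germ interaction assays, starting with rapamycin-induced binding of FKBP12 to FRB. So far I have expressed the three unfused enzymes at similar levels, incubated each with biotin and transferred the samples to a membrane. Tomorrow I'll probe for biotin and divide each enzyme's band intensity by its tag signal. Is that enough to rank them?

Those bands form when a ligase activates biotin and then receives it on its own lysines, so their intensity mixes activity with suitability as a target. BioID labels itself, and TurboID was selected for doing so. Working AirID gives no detectable band while unfused, so your ratio would wrongly score it as dead.

Rank the enzymes by what they do to a partner.

1. Fuse each to FKBP12 and verify expression. Put FRB on a carrier that separates it from the fusions on a gel, since even the AirID fusion may become labelled.
2. Mix each fusion with FRB and rapamycin at 26 °C for an hour.
3. Add 500 nM biotin. Start with one hour for TurboID, three for AirID and sixteen for BioID.
4. Include no-rapamycin, unfused-enzyme, non-binder and no-template controls.
5. Choose the enzyme and time giving clear FRB labelling with controls near background.

An AviTag substrate can confirm AirID catalysis if FRB remains unlabelled. Avoid using it for ranking, because it does not measure proximity labelling and may miss active TurboID.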